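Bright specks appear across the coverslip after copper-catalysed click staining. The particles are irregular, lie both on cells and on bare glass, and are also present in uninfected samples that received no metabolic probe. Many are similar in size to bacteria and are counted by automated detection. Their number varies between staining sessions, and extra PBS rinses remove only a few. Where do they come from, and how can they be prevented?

The specks are most likely aggregates of the fluorescent azide or alkyne, with dye trapped in copper precipitates the next possibility. Their presence on bare glass without probe or infection points to the staining reagents.

- Dye aggregates form in old or repeatedly thawed stocks, especially with hydrophobic fluorophores. Warm the stock fully, spin at about 16,000 g for 10 minutes and pipette from the top. Try 1 to 2 µM, preferably of a sulfonated dye, and store small, dry aliquots.
- Copper can precipitate when it meets phosphate or is reduced without enough ligand. Premix copper sulfate with THPTA, for final concentrations of about 0.2 mM and 1 mM. Add this to the diluted dye, then add fresh sodium ascorbate last, to 2.5 to 5 mM. Use the mix immediately and discard it if cloudy. With a kit, follow its mixing order and replace any yellowed reducing additive.
- Drying or particles in the blocking solution can add deposits. Filter buffers and BSA at 0.2 µm and keep the coverslips in a humid chamber.

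To tell these apart, stain blocked, cell-free coverslips with dye alone, spun dye alone and complete mix made with spun dye, alongside one with no dye. Specks removed by spinning implicate the stock, while specks appearing only in the complete mix implicate the copper reaction. Specks without dye point to the block or buffers. If all are clean, check any antibodies you use.

For the next real run, apply the fixes together and incubate coverslips face down on drops, so particles settle away from the cells. Wash three times for ten minutes in PBS with 3% BSA and 0.1% Tween 20, although prevention works much better than washing. If specks persist, change the dye lot or fluorophore.

For existing images, count only objects that overlap an independent bacterial marker, if you have one, and use each session's no-probe control to estimate the remaining false positives. Size filtering alone won't separate them.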